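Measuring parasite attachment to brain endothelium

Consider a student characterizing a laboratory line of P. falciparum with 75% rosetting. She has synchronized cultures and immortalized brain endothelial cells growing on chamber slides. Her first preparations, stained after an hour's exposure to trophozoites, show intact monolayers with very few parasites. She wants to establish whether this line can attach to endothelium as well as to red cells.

Her slides cannot settle the question, because rosette partners probably obstruct contact with the monolayer. Magnetic purification is no remedy, as the infected cells then form aggregates that bind poorly. Contact should begin before rosettes develop.

Unpurified rings are therefore suspended at 5% parasitemia and 1% hematocrit in endothelial medium lacking heparin. Each well of an eight-well slide receives 500 µL and is held overnight at 37°C in 5% CO₂, until pigmented trophozoites appear.

The resulting adhesion is easily broken by rinsing. With its chambers removed, the slide is instead supported upside down for 30 minutes in warm, bicarbonate-free RPMI at pH 7.2, allowing unbound cells to fall away. After an hour in 2% glutaraldehyde and Giemsa staining, bound infected cells per mm² are counted across at least ten predetermined fields. Variant-specific immunostaining checks that they belong to the rosetting population.

Support for this procedure is narrow and varies between laboratories. Readers should verify it by running both starting stages, with identically washed binding and nonbinding nonrosetting controls.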